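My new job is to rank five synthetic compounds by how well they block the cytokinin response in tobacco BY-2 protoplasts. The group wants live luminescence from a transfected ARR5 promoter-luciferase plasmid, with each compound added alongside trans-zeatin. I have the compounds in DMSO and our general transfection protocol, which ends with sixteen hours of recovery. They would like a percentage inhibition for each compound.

I can only rank blockers if the unblocked response is large, and that recovery step worries me. In Arabidopsis suspension protoplasts, waiting overnight raises basal light and hides most induction, probably because luciferase piles up. Longer luciferin equilibration is unlikely to rescue it. I will add luciferin and begin reading about six hours after transfection, treat at hour seven and record for ten more hours.

An early start may still leave only a small rise, since the cells' own B-type regulators can be limiting. I will therefore co-transfect ARR2, beginning with 1 µg alongside 3 µg reporter per 200,000 cells.

Each compound needs wells with 1 µM zeatin and wells with mock, all at matched DMSO. I will subtract the mock area under the curve from the zeatin area to get S, then calculate inhibition as 1 − S(compound)/S(solvent). Ratios of total light would understate the effects.

These timings come from one Arabidopsis culture. For tobacco, I will first compare six- to eight-hour starts and 0.5–2 µg ARR2, choosing whatever maximises S relative to replicate scatter.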